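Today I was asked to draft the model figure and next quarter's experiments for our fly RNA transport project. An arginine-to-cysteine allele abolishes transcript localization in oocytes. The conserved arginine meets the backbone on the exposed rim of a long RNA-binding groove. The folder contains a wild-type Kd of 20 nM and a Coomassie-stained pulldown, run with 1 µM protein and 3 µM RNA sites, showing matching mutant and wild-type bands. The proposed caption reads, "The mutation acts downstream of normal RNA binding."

Before I build on that caption, what would a weaker binder have looked like? Most of the groove is intact, so I would have expected a strong band despite the oocyte phenotype.

I can estimate occupancy from total protein P and sites R. With S = P + R + Kd, it is [S − sqrt(S² − 4PR)]/(2P). I get 99% at 20 nM and 91% at 200 nM. I couldn't distinguish those by eye.

Would the washes have helped? Without rebinding, retention is exp(−koff × t). If I assume an off-rate of 0.001 per second and two minutes of washing, 89% stays, and doubling the rate still leaves 79%.

So my caption can only say that binding persists. Experience elsewhere with these substitutions is mixed, which is another reason to check ours. I'll schedule interferometry first to measure on- and off-rates, and leave both branches in the model until then. Partner-binding assays come next, since the position is exposed. I'll also make the serine version in case the cysteine forms disulfides.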